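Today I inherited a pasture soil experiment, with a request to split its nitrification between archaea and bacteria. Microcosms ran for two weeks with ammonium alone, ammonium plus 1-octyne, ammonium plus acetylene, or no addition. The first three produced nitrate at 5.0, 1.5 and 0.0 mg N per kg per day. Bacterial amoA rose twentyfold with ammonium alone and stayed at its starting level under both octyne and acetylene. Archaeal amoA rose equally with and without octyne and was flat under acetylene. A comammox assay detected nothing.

These numbers arise because two groups feed one nitrate pool. Acetylene blocks ammonia oxidation in both, whereas octyne is meant to block only the bacteria, leaving the archaeal rate behind.

That reading goes wrong when bacteria keep working under octyne, as they can in sediment. Setting growth aside, the octyne-to-control ratio is R = a + f(1 − a), with a the archaeal share and f the fraction of bacterial activity left. The warning sign would be bacterial amoA increasing under octyne while nitrate accumulated.

Here the bacteria multiplied readily when given ammonium, yet octyne held them as still as acetylene did. That is the evidence of inhibition I need for this soil. I can take f as approximately zero and subtract as usual.

1. I use the nitrate rates, since mineralization resupplies ammonium and would make its disappearance an underestimate.

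2. I subtract the acetylene background. It is zero, so total ammonia oxidation remains 5.0 mg N per kg per day.

3. I confirm that the archaea behaved as the calculation assumes. Their equal growth with and without octyne gives no sign that it harmed or favored them, and their lack of growth under acetylene fits dependence on nitrification.

4. I assign the octyne rate, 1.5 mg N per kg per day, to archaea. Their share is 1.5/5.0, or 30%.

5. I assign the difference, 3.5 mg N per kg per day, to bacteria. Their share is 70%, and the separate assay gives me no reason to attribute any of it to comammox.

6. I carry the replicate errors through the difference and the ratio, and compare with the unamended microcosms to show how much ammonium stimulated nitrification.

There is no need for a kinetic model. I will report 30% archaeal and 70% bacterial nitrification for this soil under ammonium amendment, with the gene counts alongside.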